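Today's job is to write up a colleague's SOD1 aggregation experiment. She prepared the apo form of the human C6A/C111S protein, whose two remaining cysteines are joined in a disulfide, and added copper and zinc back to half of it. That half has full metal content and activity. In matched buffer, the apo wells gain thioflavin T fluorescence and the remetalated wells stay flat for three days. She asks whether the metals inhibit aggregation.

Adding copper back can mislead when it oxidizes free cysteines, because the protein then changes in a way that metal and activity measurements miss. Her construct has no free cysteines. Positions 6 and 111 are substituted and the other two are already paired, so there are no thiols to lose and counting them would tell me nothing.

I'll make the ordinary comparison, subtracting blanks, plotting replicates and reporting apo lag times alongside metal content and activity. I'll write that the metals inhibited aggregation of this variant under her conditions over the three days tested.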